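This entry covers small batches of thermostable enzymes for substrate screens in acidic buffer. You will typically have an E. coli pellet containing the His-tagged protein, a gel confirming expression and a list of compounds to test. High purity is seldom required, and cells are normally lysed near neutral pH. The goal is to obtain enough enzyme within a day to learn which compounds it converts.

1. Purify unheated lysate on cobalt or nickel resin. Enzyme that survives heat enrichment at neutral pH can largely precipitate in acid, making substrates look inactive.
2. Elute at pH 7.4, because acidic elution can reduce recovery.
3. Acidify only when assembling reactions, and measure the pH, because the eluate also buffers.
4. Incubate an aliquot under full assay conditions, spin it, compare supernatant and pellet by SDS-PAGE, and confirm known-substrate turnover. Neutral samples cannot reveal this loss.

Evidence against heating is thin, so heated preparations that pass step 4 are acceptable.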